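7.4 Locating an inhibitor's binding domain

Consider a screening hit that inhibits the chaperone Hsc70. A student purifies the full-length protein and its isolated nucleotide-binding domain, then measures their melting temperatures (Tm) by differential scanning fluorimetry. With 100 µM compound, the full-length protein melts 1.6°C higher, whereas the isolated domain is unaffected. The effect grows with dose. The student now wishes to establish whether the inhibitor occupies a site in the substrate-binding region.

Truncation reveals which region a shift requires, but that region need not contain a specific site. Exposed hydrophobic surfaces bind many substances weakly, and a detergent can produce the same domain-dependent rise of 1–2°C. Such binding can also increase with dose. The essential steps below are therefore the first and fourth.

1. **Measure the background.** Test every construct, at about 7.5 µM, with vehicle, compound, ADP, and CHAPS separately. Match buffer and DMSO, and use CHAPS at the compound's concentration, here 100 µM, far below the level at which it forms micelles.

2. **Occupy the known pocket.** Test the compound with 100 µM ADP. A shift beyond that of ADP alone suggests contact elsewhere, which may still be nonspecific.

3. **Compare patterns.** Calculate ΔTm = Tm(with additive) − Tm(matched reference), estimating uncertainty from replicates. Matching compound and detergent patterns leave the site unproven.

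4. **Test saturation.** Run surface plasmon resonance on twofold dilutions from about 200 µM, as solubility allows, with ADP as a positive control. Fit R = Rmax × C/(Kd + C), where R is response and C is concentration. A 350 Da compound binding once to 4,000 response units of a 70,000 Da protein should give at most 4,000 × 350/70,000 = 20 units. An excessive Rmax without a plateau indicates nonspecific or very weak binding.

5. **Check stoichiometry.** Use isothermal titration calorimetry, corrected for dilution heats. Flat data cannot exclude weak binding, because a sigmoidal curve requires protein well above Kd.

6. **Decide.** Assign the domain when saturation, stoichiometry, and truncation agree. For a detergent-like shift without saturation, report a domain-dependent interaction with no evidence of a specific site at the concentrations tested.

This control has limited support, and findings vary among laboratories. Detergents may raise or lower Tm, and specific ligands sometimes give small shifts. Determine the sign and magnitude of your own background instead of adopting a cutoff.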